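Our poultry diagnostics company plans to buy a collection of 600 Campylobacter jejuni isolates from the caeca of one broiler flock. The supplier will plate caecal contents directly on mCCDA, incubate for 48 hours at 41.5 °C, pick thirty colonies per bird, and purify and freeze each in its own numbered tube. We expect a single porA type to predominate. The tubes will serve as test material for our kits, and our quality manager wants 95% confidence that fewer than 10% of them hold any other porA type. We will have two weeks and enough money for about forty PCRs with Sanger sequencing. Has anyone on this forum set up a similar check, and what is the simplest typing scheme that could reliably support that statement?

The obvious check is to sequence a random sample of tubes and require that they all match, so let's see whether anything here would undermine it.

Thirty colonies per bird means 600/30 = 20 birds, and isolates from one bird may well be clones. That would matter if we were describing the flock or sampling only a few birds. But our claim concerns these 600 tubes, and if we draw at random from the whole list, our chance of meeting another type depends only on how many tubes hold it. Likewise, any strains favoured by mCCDA affect what enters the collection without biasing our sample of it.

Could a tube hide a second type beneath the dominant Sanger trace? That would be a concern with plate sweeps, but ours are purified single colonies. Could porA be too coarse a marker? It cannot prove that strains are identical, but porA type is all we are claiming. A divergent allele might fail to amplify, though, so a failed reaction cannot count as a match or be swapped for another tube.

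Can we afford enough tubes? If 10% held other types, the chance of missing them in 29 draws would be at most 0.9^29, or about 0.047, and sampling without replacement makes it slightly smaller. That leaves 40 − 29 = 11 reactions for controls and repeats, and the work fits within two weeks.

So we should have a computer pick 29 of the 600 tube numbers, then amplify and sequence the same porA region from each. If all 29 match, we can state with 95% confidence that fewer than 10% of tubes hold another type. If any differs, this check does not support the statement. A pass is likely if one type overwhelmingly predominates, and we can be very sure the test is valid either way.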